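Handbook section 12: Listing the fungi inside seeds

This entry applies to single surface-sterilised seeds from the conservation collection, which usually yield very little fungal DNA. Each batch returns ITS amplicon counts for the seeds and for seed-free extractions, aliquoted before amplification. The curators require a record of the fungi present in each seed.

These reads come from both seed and reagents. Trace reagent fungi supply around one template per PCR at most, so they turn up haphazardly.

1. Never accept a fungus merely because blanks lack it, since chance produces such absences.
2. Confirm that blank aliquots share a dominant contaminant, because your reference must appear reliably.
3. Measure it within each seed to gauge that reaction's background.
4. Keep fungi exceeding it and discard those below about 20% of it. Mark intermediates likely only when absent from every blank.
5. Lacking that reference, replicate the PCRs and retain reproducible fungi that controls cannot account for, since strays seldom recur.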